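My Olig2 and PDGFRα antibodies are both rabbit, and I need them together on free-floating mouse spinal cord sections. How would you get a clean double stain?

The easiest fix is to buy goat anti-PDGFRα, which works well in mouse cord, and use donkey secondaries with donkey serum. To keep both rabbit antibodies, stain sequentially:

1. Incubate with anti-PDGFRα overnight at 4°C, then detect with a fluorescent anti-rabbit Fab fragment.
2. Wash, block with 5% normal rabbit serum for an hour, and wash again.
3. Apply unconjugated anti-rabbit Fab at 20 to 50 μg/ml for two hours or overnight.
4. Wash thoroughly, then add anti-Olig2 and its secondary.

Include a section without anti-Olig2, where any processes in that channel reveal incomplete blocking. True Olig2 staining should be nuclear. If crossover persists, use directly conjugated anti-Olig2 after the rabbit serum step.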